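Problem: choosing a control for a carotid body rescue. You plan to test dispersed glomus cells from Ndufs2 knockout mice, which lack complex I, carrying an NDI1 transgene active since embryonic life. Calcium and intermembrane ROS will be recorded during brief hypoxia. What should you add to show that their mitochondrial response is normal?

Most people would first add wild-type cells expressing NDI1. However, NDI1 converts the hypoxic fall in matrix ROS into a rise in those cells too, and your readouts miss it. If the enzyme itself releases ROS inward, that could explain the rise.

Use NDI1-free wild type, alongside knockouts with and without NDI1. Image matrix-targeted roGFP, without another GFP, through baseline, hypoxia and washout. The 400/484 nm excitation ratio increases with oxidation; confirm this afterward with 0.1 mM hydrogen peroxide. Where calcium responses return but the matrix direction differs, report functional rescue with altered matrix redox signaling.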